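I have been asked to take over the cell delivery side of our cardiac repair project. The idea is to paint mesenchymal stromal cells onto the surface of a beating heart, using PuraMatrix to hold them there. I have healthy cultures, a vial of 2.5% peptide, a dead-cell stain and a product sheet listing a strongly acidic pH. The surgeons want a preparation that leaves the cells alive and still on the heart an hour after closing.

Retention seems to depend on the peptide finishing its assembly on the tissue. So I must resist my instinct to bring it to pH 7 first. NaOH produces compact clumps and increases cell death within minutes. Sonicating those clumps would rescue viability, but would leave me with a milky material that clings to glass and is lost from a beating heart within an hour.

I will leave the peptide acidic. Combined with cells in Hanks' balanced salt solution (HBSS), it sits at pH 4–5, which these cells tolerate for an hour. What I need to control is the final concentration, at 0.8–1.0%. Thinner gels hold poorly, and 1.2% or more harms cells.

For 80 µL, I will sonicate the stock to thin it and combine 26 µL with 14 µL of 30% sucrose. Once the heart is exposed, I will gently mix in a million cells in 40 µL HBSS and apply it dropwise.

The evidence on neutralization is limited, so I will check dead-cell staining against saline at 10 and 60 minutes, then look for labeled cells on the heart after an hour with the chest closed.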